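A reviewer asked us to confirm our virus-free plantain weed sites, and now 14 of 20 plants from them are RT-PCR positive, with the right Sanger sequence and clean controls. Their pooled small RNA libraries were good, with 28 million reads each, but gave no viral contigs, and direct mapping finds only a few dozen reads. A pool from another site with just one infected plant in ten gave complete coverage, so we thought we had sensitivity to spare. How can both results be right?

Both can be right because RT-PCR detects viral RNA, while small RNA sequencing depends on both how much is there and how much of it the plant dices. Your one-in-ten pool shows that you can detect a strongly targeted infection, but that plant could yield thousands of times more viral small RNA than these do, so it sets no detection limit for other pools. I would treat the sites as infected, with these explanations in order of likelihood.

1. The infections are low in titre or provoke little silencing, which can leave a deep library looking negative even when most plants are infected. Endpoint PCR can give a convincing band from very little template. Run RT-qPCR on the 14 positives alongside the infected plant from the other site, normalised to a plant gene. Values around ten cycles later would mean roughly a thousandfold less virus. Similar values would point to weak small RNA production or the next explanation.

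2. These sites carry a divergent strain. A conserved amplicon can look right while strict mapping misses much of the genome, though the lack of contigs makes this less likely. Remap with two mismatches, and map to your own Sanger sequences.

3. The tests sampled different material. If you collected again or used different leaves, season, uneven distribution or new infection could explain it. Run RT-PCR on the RNA originally sequenced.

4. The PCR is detecting an integrated viral sequence or sporadic contamination, which clean controls don't entirely exclude. Re-extract a few plants and amplify a second region, with DNase treatment and no-RT controls. Sequence differences among plants argue against carryover.

I would do the RT-qPCR and remapping first. Also check whether the few dozen reads are mainly 21 to 22 nt, on both strands and above the counts in unrelated libraries from that run, since they could be leakage from a strong sample. Mixed lengths or a 24 nt peak would not overturn the RT-PCR, because real infections can look like that too. If doubt remains, sequence rRNA-depleted total RNA from two or three positives.

For the reviewer, report the 14 of 20 (70%, exact 95% interval 46 to 88%) and drop the term virus-free. Retest your other negative sites by RT-PCR, and base any prevalence comparisons on individual plants tested with that assay. Describe any untested pool as not detected by small RNA sequencing, with the number infected undetermined.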